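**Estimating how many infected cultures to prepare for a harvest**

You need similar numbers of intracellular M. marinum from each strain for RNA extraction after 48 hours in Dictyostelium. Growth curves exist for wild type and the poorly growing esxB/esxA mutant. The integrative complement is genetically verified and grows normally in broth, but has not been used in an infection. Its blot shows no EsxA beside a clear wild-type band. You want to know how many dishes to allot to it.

Budget provisionally from the wild-type curve. A correct complement can reach roughly wild-type loads without visible EsxA, apparently because little protein is required. Using the mutant curve could greatly underestimate yield and waste cultures. Calculate dishes as bacteria required divided by expected recovery per dish, using the starting intracellular load multiplied by wild type's 48-hour fold change and your recovery fraction. Evidence for such rescue is sparse, so confirm the yield in a pilot beside wild type and the mutant before committing to the harvest.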